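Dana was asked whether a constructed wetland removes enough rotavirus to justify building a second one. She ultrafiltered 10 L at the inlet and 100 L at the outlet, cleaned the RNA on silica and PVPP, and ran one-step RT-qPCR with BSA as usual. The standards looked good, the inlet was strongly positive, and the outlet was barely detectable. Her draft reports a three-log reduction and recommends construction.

**Review:** Some of that removal could be inhibition. Wetland humics can survive both columns, and BSA alone may leave the outlet reading tenfold to a hundredfold low. Rerun samples and standards with T4 gene 32 protein at 25 ng/µL plus non-acetylated BSA at 400 ng/µL. The added protein probably assists reverse transcription.

Support for it is limited and mixed, so spike rotavirus RNA into each extract and clean water, with and without it. Dilute or repurify extracts still delayed beyond about two cycles, then recalculate removal before recommending construction.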